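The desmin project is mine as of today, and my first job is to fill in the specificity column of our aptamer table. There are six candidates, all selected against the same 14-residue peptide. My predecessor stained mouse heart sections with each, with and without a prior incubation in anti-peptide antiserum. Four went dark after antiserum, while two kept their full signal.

I can't mark those two as off-target yet. The antibodies might all recognise seven or so residues, leaving a second site open.

So I'll ask whether the aptamers bind peptide held by those very antibodies on protein A beads. After washing, qPCR should find far more aptamer than on peptide-free beads, while a blocked candidate should show little difference.

That won't identify what they stain in heart. For that I'll compete with soluble desmin at 50-fold molar excess, which should dim them but spare an unrelated aptamer. Any candidate passing both tests stays.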